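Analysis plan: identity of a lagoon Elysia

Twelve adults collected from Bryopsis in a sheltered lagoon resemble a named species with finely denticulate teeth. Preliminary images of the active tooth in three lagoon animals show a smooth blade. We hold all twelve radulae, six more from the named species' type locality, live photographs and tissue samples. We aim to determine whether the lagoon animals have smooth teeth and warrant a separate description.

Sampling. All eighteen radulae will be mounted laterally and examined by SEM along each accessible, fully formed cutting edge, throughout both limbs and without early stopping. The preliminary images are insufficient because a smooth active tooth can coexist with denticulate teeth, including older descending ones.

Scoring. Teeth will be indexed from the active position and classed as denticulate, smooth after tilting, or unscorable if obscured, soiled or fractured. We will report damage, resolution and denticulate/scorable counts by specimen and limb.

Decision rules. Any clear denticles will exclude a specimen from the smooth category. Specimens with both states will be described as "smooth or finely denticulate within one radula", with numbered teeth illustrating each. Such variation will rule out separation on denticulation alone. Tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA will also be compared.

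Interpretation. Wear remains an untested explanation. We will consider it supported only if unused teeth are consistently denticulate and used teeth smooth across adults. Scattered states will be reported as unexplained.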